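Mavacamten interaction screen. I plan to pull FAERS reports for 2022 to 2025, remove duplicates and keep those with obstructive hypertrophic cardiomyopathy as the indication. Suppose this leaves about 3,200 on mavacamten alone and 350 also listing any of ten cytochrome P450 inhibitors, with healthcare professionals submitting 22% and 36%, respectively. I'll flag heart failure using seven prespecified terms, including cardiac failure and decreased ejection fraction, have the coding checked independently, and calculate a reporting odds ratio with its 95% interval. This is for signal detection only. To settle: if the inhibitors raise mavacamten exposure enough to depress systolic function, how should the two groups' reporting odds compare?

Mavacamten reduces contractility in an exposure-dependent way and is cleared mainly by CYP2C19, with some help from CYP3A4. If inhibitors raise exposure enough to depress systolic function, I'd expect a larger share of those reports to carry heart failure terms.

Could the reporters create that difference? Professionals may record both co-medications and ejection fraction more readily, but their share differs by only 14 percentage points. If they reported heart failure three times as often as others, the groups' rates would differ by roughly 1.72/1.44, or 1.2-fold. Even if only professionals reported it, the ratio would be 36/22, about 1.6, and slightly more as an odds ratio. So reporter mix could explain a marginal signal, but is unlikely to produce a doubling.

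I also wonder whether 350 reports is enough. With an illustrative 10% background frequency, the 95% interval would extend roughly 1.3- to 1.4-fold either way, so a doubling should be clear.

I therefore expect higher heart failure reporting odds in the inhibitor group, giving a ratio above 1 against mavacamten alone, with the lower limit above 1 if the effect is substantial. Stratifying by reporter should shrink it only modestly. I'd read that as an interaction signal, without treating it as an estimate of clinical risk.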